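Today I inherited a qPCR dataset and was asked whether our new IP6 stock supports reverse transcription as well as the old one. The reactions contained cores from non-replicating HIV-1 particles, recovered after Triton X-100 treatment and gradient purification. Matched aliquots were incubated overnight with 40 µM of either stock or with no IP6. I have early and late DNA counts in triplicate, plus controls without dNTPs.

Could the preparation be hiding a need for IP6? That can occur when particles get too little melittin, below about 2.5 µg/mL at 50 nM capsid protein, possibly because remaining membrane protects the core. These cores were stripped with detergent and purified, so that concern does not apply and there is no melittin dose to titrate.

I will do the ordinary comparison. I will subtract the no-dNTP background, check that each stock raises late DNA above the unsupplemented reaction, and report the new-to-old yield ratio with its uncertainty.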